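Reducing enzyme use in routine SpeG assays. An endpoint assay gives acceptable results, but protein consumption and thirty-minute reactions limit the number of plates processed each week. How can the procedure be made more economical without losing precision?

Check enzyme handling first, since SpeG diluted in plain buffer can be tens of times slower, possibly because polyamine primes it allosterically. Keep the substrate polyamine in the stock (4 mM) and working dilution (0.4 mM), counting the carryover. Preincubate at each test concentration until longer waits add no activity, then start with acetyl-CoA. The gain is uncertain for your homolog, so compare side by side.

Next, reduce the reaction volume. Moving from 100 µL in standard 96-well plates to 50 µL in half-area plates halves enzyme and acetyl-CoA use while keeping about the same path length and absorbance. A 384-well plate at 25 to 30 µL saves more, provided dispensing is reliable. Keep manual additions at 5 µL or above and spin out bubbles.

For throughput, overlap the incubations. Start a plate every five to ten minutes and stop each in the same order and at the same pace. Shortening the reaction or diluting the enzyme costs signal, so test whether there is any to spare: run the current, half and quarter enzyme concentrations for 10, 20 and 30 minutes, or 1 to 2.5 nM primed monomer for up to five. Choose the most economical condition that remains linear, consumes under about 10 to 15% of the limiting substrate and matches the present replicate variation.

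If absorbance becomes too weak, detecting CoA with a fluorescent thiol probe such as CPM usually allows much less enzyme, although it requires thiol-free buffers and black plates.

Store SpeG in single-use aliquots and include about 0.01% Triton X-100 to limit adsorption. Because the enzyme is oligomeric, check that activity stays proportional to concentration on dilution. Before switching, compare both formats on two or three days, with CoA standards and blanks on every plate.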